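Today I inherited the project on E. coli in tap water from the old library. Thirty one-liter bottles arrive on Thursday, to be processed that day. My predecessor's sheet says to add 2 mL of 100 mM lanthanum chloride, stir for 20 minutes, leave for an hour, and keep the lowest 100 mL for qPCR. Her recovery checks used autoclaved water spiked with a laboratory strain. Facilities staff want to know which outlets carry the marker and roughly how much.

What bothers me is that her water was autoclaved and mine will not be. Lanthanum can go from capturing most cells to giving no enrichment across that difference, so I could report clean outlets simply because I poured the bacteria away.

I need to dissolve 1.68 g of sodium bicarbonate in every liter, making 20 mM, before adding the lanthanum. Merely setting the pH somewhere from 7 to 9 would not help. Too little alkalinity is the suspected cause, and I have no grounds for trusting a token dose.

Since this rests on little evidence, tomorrow I will spike fresh library water at about 10⁶ CFU per liter, with replicates at 0, 10 and 20 mM. I will homogenize the flocs, assay both layers, and calculate 100 × C_floc × V_floc / (C_floc × V_floc + C_supernatant × V_supernatant), using target concentrations and volumes. Above 60% is my goal, while 10% is just the volume I kept.

For cell numbers, I also need overall recovery against a directly extracted spike. Even then, sparse contamination could go undetected.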